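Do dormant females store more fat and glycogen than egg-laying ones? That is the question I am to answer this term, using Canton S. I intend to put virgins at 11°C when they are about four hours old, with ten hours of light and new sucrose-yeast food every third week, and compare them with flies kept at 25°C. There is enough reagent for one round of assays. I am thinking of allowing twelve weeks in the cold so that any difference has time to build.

Twelve weeks would defeat the purpose, because about 70% of my "dormant" flies would contain yolk, and I'd be measuring egg provisions along with body reserves. Cold doesn't hold this strain in deep arrest. About half are yolky at one to two weeks and again at six to nine, with a low of under a tenth at three.

That low is absent in w1118, so for any other stock I'd plot yolk against time before choosing. Here I'll spend the reagent on three-week flies and dissect their siblings that day to confirm arrest.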